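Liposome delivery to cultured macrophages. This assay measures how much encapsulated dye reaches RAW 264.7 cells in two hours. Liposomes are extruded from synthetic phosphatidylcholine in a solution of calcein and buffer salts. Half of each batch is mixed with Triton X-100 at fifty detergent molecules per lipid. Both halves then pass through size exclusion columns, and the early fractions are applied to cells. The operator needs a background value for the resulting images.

1. Use the detergent half as the background, as usual. Such controls can stay bright when cell-derived pellets are labeled with a protein-reactive dye, because resistant vesicles or aggregates elute early. These liposomes contain no protein, and excess Triton dissolves them, releasing a small dye that the column holds back.
2. Dose equal volumes of matching fractions, so that both halves represent the same starting material.
3. Image both with identical settings and subtract the detergent value. The difference measures cell-associated calcein delivered by liposomes.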